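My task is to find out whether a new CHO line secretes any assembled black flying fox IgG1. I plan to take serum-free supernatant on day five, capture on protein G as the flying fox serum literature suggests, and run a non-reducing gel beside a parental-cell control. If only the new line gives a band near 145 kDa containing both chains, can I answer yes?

I am borrowing a mixture's method for a single component, whose preferences could differ. That misleads when it is used to exclude alternatives: serum favours protein G, yet this recombinant IgG1 also purifies on protein A, possibly because subclasses bind differently.

However, my question is only whether assembled antibody is present. Another resin's ability to capture it could not undo a positive result, and I am making no claim about the best resin or the total yield. I will use protein G as planned, and report that band, absent from the control, as evidence of secretion.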